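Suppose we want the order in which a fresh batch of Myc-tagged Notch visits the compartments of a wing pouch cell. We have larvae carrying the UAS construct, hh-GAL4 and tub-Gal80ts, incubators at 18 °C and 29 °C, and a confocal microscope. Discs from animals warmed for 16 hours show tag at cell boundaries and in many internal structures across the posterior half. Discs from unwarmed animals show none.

The usual approach is to induce until staining is strong, but this mixes molecules of all ages in adjoining cells. Consider how that signal builds up.

Let cell i begin making protein at time tᵢ after warming, and let it need a further interval d to become detectable. After a pulse of length T, it is visible if tᵢ + d ≤ T. If onset varies among cells, a small T reveals only the earliest, surrounded by dark neighbours. Variable escape from Gal80ts is an untested explanation, but such isolated cells can appear by T = 2 hours, long before the compartment brightens.

No tagged molecule can be older than T − tᵢ. The protein is therefore young, and Notch is still in perinuclear endoplasmic reticulum. We thus have both a single cell and a known starting point.

Accordingly, warm for two hours, return to 18 °C, and fix at chase times of 0, 1, 2 and 4 hours. Take full-depth, high-magnification stacks, checking successive locations against Calnexin, Golgin84, the apical surface and Rab5 or Rab7. Reduce T if positive cells adjoin, and increase it if none appear.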